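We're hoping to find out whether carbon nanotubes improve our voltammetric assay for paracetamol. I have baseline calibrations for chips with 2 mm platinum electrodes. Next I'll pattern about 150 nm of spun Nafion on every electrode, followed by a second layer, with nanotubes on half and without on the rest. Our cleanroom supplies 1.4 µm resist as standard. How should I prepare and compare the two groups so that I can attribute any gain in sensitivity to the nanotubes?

The natural first try is to use the standard resist and compare calibration slopes, but torn coatings could then masquerade as a nanotube effect. Pattern both layers with 15–20 µm resist instead.

At 0.3% solids by volume, your film starts as about 150 nm / 0.003 = 50 µm of liquid. Tall walls probably divide it while it still flows, whereas low ones encourage a continuous skin that pulls away during liftoff.

For each layer, use one part 5% Nafion to five parts isopropanol, spin at 750–1000 rpm for 3–10 seconds, and allow 20 minutes at 120 °C in a convection oven. Rehearse the whole stack on a spare chip, including stripping solvent, time and agitation, because the evidence is just one group's processing experience.

Inspect for rims and lost or bridged pads, and cut the amount deposited if you see bridging. Match the groups by thickness measured on the electrodes. Then compare slopes across independently coated chips, normalising each to its baseline.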